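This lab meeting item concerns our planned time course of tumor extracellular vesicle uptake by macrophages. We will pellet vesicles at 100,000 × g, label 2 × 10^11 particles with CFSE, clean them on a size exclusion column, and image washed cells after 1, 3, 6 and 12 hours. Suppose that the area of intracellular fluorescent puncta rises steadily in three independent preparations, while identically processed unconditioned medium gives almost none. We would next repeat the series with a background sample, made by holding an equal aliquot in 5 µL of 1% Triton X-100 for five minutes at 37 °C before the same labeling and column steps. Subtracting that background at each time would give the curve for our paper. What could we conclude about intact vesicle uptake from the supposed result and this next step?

What would the rising puncta show? I would infer reproducible accumulation of labeled material from conditioned medium. The medium control argues against free dye and medium components, but it lacks tumor-derived protein aggregates, which could pellet, take up label and elute with vesicles.

Would Triton separate these? Only if it dissolved the vesicles and spared everything else. Although 1% is well above its critical micelle concentration, the amount relative to lipid also matters.

Is there enough? Five microliters contains about 50 µg, and 50 µg ÷ 625 g/mol gives 80 nmol. Assuming 100 nm vesicles and 0.65 nm² per lipid, each has 2 × 4π × 50² ÷ 0.65, or roughly 10^5 lipids. Then 2 × 10^11 × 10^5 ÷ (6 × 10^23) gives about 33 nmol. The ratio is 80 ÷ 33, or about 2.4, which I consider marginal for cholesterol-rich membranes in five minutes. Surviving vesicles could enter the background, making me subtract real uptake.

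Would more detergent fix the subtraction? It could improve lysis, but might also disperse contaminants or create labeled debris that macrophages ingest differently. Triton micelles could also carry through the column and affect the cells. I therefore cannot assume that this background equals the nonvesicular part of the original signal, or even predict the direction of the error.

Could a perfect background prove intactness? No, because labeled protein can remain in endosomes after a vesicle breaks down.

What would I do? I would report the unsubtracted curve as uptake of CFSE-labeled material from the vesicle preparation. I would show Triton separately as a sensitivity control, after titrating it and verifying lysis by electron microscopy. I expect vesicles to contribute, but I am confident that the proposed subtraction would not establish how much intact vesicle uptake occurred.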